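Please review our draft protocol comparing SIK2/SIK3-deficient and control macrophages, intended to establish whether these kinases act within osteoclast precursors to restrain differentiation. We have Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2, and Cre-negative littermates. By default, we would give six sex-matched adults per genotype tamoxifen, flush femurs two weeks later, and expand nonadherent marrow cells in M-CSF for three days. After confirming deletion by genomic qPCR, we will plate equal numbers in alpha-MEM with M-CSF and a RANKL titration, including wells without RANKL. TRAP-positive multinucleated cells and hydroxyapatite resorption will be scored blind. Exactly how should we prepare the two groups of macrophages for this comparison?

We want to attribute a difference to SIK2 and SIK3 acting within the precursors, so the two cultures need comparable histories. Ubiquitin-CreERt2, however, deletes throughout the mouse. In osteoblasts and osteocytes, PTH signals by inhibiting SIKs, so losing these kinases mimics sustained PTH stimulation, raising RANKL and bone turnover. Under the default protocol, our mutant precursors would spend up to two weeks in that altered marrow while the controls would not. We could harvest a population enriched for primed osteoclast progenitors and see more differentiation even if the kinases did nothing within those cells.

Would the later steps remove that ambiguity? Three days in M-CSF washes away soluble signals, and taking nonadherent cells removes much of the stroma, but neither reliably resets cell state. Plating equal numbers does not equalize progenitor composition. Wells without RANKL reveal spontaneous differentiation but miss heightened sensitivity, and a shifted titration curve fits either explanation. Genomic qPCR confirms deletion without telling us where it mattered.

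We can avoid the problem by deleting after the cells leave the animal. That requires 4-hydroxytamoxifen, since tamoxifen depends largely on hepatic activation. The drug can itself affect osteoclast formation, so both genotypes must receive it. Activated Cre can also impair proliferating cells, which Cre-negative littermates cannot control for, and residual kinase could outlast excision and hide an effect.

The risk of mistaking marrow conditioning for an intrinsic effect is substantial enough to change the preparation. We should harvest six untreated, sex-matched mice per genotype and expand both groups in M-CSF with identical 4-hydroxytamoxifen exposure, taking roughly 0.3 to 1 µM for three days as a starting estimate. We then wash it out, confirm deletion and plate equal viable numbers for the planned assay. As precautions, we should verify protein loss before adding RANKL and include identically treated CreERt2 cells lacking floxed alleles.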